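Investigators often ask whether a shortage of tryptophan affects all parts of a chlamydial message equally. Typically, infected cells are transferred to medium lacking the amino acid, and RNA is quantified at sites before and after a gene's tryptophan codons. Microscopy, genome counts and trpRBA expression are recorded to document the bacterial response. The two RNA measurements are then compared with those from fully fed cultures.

The critical detail is that tryptophan has been removed only from the medium, while the bacteria live inside cells with reserves of their own. Such cultures can become persistent and induce trpRBA around 100-fold, yet lack the downstream depletion, or polarity, that harsher starvation causes in ytgCR. Presumably repression lifts well before charged tRNA runs out. The customary markers consequently cannot certify a negative result.

A sound design adds 120 µM indolmycin to inhibit tRNA charging. The drug is given in tryptophan-free medium because tryptophan competes with it. Vehicle and replete cultures serve as references, and interferon-gamma offers independent confirmation. With efficient primers, the downstream-to-upstream ratio equals 2^(Ct5′ − Ct3′).

Above all, the treatment must move a known polarity indicator, such as ytgD:ytgA, below its replete level. Choose the shortest exposure that does so, checking specificity with groEL_1 and ompA. Retain indolmycin regardless, since polarity across an operon does not ensure polarity within a gene. This guidance derives from one gene in one serovar, and no severity threshold is known.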